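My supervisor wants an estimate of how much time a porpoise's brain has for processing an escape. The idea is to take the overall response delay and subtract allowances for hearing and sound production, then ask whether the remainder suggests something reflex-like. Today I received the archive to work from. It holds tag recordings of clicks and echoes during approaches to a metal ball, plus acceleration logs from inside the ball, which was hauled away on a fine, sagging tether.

A quick subtraction based on the acceleration logs would credit the brain with time spent tightening a tether. The ball first pivots toward the pull, shaking its sensor while reflecting nearly identical echoes. I could gain about 100 ms of imaginary processing, as long as the entire response, and make something reflex-like look deliberate.

I therefore need echograms before any physiology. I'll draw each click's echo envelope against range, keep approaches where the ball's track makes a crisp V, and start the clock at its vertex, where range begins to climb. My overall delay will be the first subsequent 50 ms bin in which click intervals lengthen more often than they do with timings shuffled between trials. Only then will I subtract the allowances.

The logs can tell me how vigorous each haul was, using RMS over the half second after the initial transient with gravity taken out.

My remainder could err on the short side, since the ball is already travelling at the vertex. If clicking changes by then, I'll also calculate from the first bend in the track.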